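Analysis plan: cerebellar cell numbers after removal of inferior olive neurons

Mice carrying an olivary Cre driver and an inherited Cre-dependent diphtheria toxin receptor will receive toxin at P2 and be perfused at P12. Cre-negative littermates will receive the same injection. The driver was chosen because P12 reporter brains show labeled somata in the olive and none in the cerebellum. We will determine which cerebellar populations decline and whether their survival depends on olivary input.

Candidate targets will be defined in untreated reporter pups at P2, examining both brainstem and cerebellum. Even barely visible somata will qualify, since killing requires little receptor. The P12 map cannot exclude direct cerebellar ablation, because permanent recombination does not ensure lasting fluorescence. Only populations unlabeled at P2 will serve as specificity controls.

We will perform TUNEL and Iba1 staining on each day from P3 to P12. Direct death may lag dosing by most of a week and then leave little trace, so late death will not automatically be called secondary. Its timing is unknown for this line.

Survivors will be counted in every cerebellar layer within strips of constant width, and also in the deep nuclei and olive, because labeling does not guarantee removal. Each result will be reported as 100 × ablated count / injected littermate count.

If cerebellar candidates emerge, separate cohorts will receive receptor locally, without the driver, in either the olive or the candidate population. We will attribute a deficit to lost olivary input only if the former reproduces it and the latter does not.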